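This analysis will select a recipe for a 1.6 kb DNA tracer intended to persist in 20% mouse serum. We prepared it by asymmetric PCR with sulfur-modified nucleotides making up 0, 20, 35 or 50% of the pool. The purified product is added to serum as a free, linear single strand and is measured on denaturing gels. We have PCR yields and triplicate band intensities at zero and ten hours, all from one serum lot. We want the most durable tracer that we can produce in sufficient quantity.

Rank the recipes by the fraction of full-length strand remaining, and select the best one whose yield meets our needs. For each replicate, divide the background-corrected band intensity at ten hours by its value at zero hours. Use equal loading volumes and exposures within the detector's linear range, and report the mean and spread for every recipe.

A lower ceiling on α-thio-dNTPs would be needed if this strand were the scaffold of a wireframe origami. There, heavy substitution spoils folding while PCR is still productive, and the misfolded particles degrade readily, so survival is best at around 15–20%. Our tracer is used as a free strand and never has to assemble with staples. That limit therefore does not apply, and neither folding microscopy nor a 20% cap is required.

The 35% and 50% preparations remain ordinary candidates. We expect additional phosphorothioate linkages to give more protection, and the band measurements will show whether they do. If the 50% recipe persists longest and supplies enough material, we will adopt it. If two recipes cannot be distinguished, we will take the one with the higher yield.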